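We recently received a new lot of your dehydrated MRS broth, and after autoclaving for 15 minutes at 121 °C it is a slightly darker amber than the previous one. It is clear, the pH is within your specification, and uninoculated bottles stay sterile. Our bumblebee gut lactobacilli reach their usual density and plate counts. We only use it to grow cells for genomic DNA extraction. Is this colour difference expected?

Yes, a slightly darker amber is normal variation between lots of MRS, and you can keep using it. The peptone, meat extract and yeast extract vary naturally in colour, and glucose reacts with their amino compounds during autoclaving, which browns the broth further.

Your checks cover what matters: the broth is clear, sterile and within its pH specification, and your strains reach their usual yield. The colour should have no effect on genomic DNA extraction, so your protocol needs no changes.

If you prefer a paler broth, remove the bottles as soon as the cycle has safely finished, since prolonged heat deepens the colour. It would only be worth sending us the lot number if it turned dark brown along with a precipitate, a pH shift or poorer growth.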